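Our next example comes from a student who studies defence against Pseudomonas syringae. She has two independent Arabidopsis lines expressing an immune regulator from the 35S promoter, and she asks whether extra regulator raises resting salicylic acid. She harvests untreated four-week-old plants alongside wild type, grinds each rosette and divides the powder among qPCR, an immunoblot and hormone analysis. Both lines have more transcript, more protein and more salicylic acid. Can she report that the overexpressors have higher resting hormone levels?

A hasty verdict of "overexpression unverified" would throw out a sound result. You might reach it because you heard 35S and Pseudomonas together, so recall when that pairing causes trouble. In infiltrated leaves, 35S output can drop, stay level or climb within about a day. Laboratories get different outcomes, nobody knows why, and you have to check your own construct. Infection can also induce the native gene until wild type catches up in transcript. Healthy leaves are then a poor guide to infected ones.

Now look at what she harvested. The plants were untreated, her question concerns the resting state, and all three measurements came from the same powder. No infection separates the expression measurement from the phenotype. The ordinary comparison is right, so let us carry it out.

First, she confirms that her primers and antibody recognise both the native and the transgenic product, because she wants the total amount of regulator.

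Second, she normalises transcript to stable reference genes, and protein to total protein loaded, keeping the blot within its linear range.

Third, she divides each line's normalised level by that of the wild type grown and harvested beside it. She does this separately for transcript and protein, and those ratios are her fold overexpression.

Fourth, she expresses salicylic acid per gram of tissue and compares each line with wild type. Separate plants are her replicates, and she reports the uncertainty with each estimate.

Finally, she checks that the two lines agree, since agreement makes an accident of insertion site an unlikely explanation. Here they do.

Provided the differences stand clear of the variation between plants, she can write that both lines overexpress the regulator and contain more salicylic acid in untreated rosettes. She already has every sample that sentence requires.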